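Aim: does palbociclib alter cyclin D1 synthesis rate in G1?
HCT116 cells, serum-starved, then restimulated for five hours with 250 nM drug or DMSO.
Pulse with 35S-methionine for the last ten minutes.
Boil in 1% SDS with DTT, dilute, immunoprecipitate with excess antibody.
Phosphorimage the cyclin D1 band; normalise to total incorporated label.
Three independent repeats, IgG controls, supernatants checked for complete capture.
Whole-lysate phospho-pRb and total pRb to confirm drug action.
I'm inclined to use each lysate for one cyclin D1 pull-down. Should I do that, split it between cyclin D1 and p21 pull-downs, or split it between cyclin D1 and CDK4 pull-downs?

Cyclin D1 typically has a half-life of around 20 to 30 minutes, so the first comparison is between its turnover and the ten-minute pulse. At a half-life of 25 minutes, about 87% of the molecules made during the pulse remain at harvest. If palbociclib doubled that half-life, about 93% would remain, raising the band by only 7%. Altered degradation could colour a very small effect, but the signal will mainly reflect synthesis. Normalising to total incorporation accounts for shared changes in methionine uptake and translation, giving cyclin D1 synthesis relative to overall protein synthesis.

The scarce quantity is labelled cyclin D1, which is a tiny fraction of what the cell makes in ten minutes. Antibody is in excess, and the supernatant checks will show whether capture is complete. Splitting the lysate would halve the counts in the band you care about, requiring roughly twice the exposure for the same signal, so a second pull-down needs to contribute something useful.

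In a native lysate it might, since palbociclib can alter how cyclin D1, CDK4 and p21 associate, and those partners could affect recovery. Boiling in 1% SDS with DTT dismantles the complexes, however, and substantial reassembly after dilution is unlikely. Cyclin D1 should be equally accessible in both arms. A p21 or CDK4 pull-down would then report that protein's own synthesis, with no useful information about binding. Neither would be a better denominator than total label, because either could respond to treatment. Cell cycle divergence is also a small concern, as five hours of restimulation should leave most arrested cells short of S phase, and the pRb blots will show whether the drug acted.

Use each lysate for one cyclin D1 pull-down, as you were inclined to do. It puts all the available signal into the measurement that answers your question.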